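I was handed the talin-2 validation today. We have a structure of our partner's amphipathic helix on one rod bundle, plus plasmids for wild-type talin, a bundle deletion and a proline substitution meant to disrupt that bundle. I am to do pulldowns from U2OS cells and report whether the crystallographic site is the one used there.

My instinct is to predict two fainter bands, but that assumes the other bundles stay equally accessible. Talin folds shut, so wild-type could be my weakest lane. Below saturation, I should think of recovery as roughly the sum of each site's accessible fraction over its Kd. Losing one term while enlarging several could raise the total. The proline could do that as readily as the deletion.

So I will first see whether our bundle borders an autoinhibitory contact. If it does, with talin mostly closed and other sites plausible, I favour an increase. The precedent is too slim to say how much. A unique site would give the usual loss.

I need at least three experiments, normalised to captured talin, each with a tag-only lane. I will also test short fragments covering our bundle, other candidates and a likely non-binder. If the deletion and other fragments bind, I will infer extra sites and keep the structure. A partner lacking its helix should lose any gained binding.

Even then, I cannot claim opening until I have tested an independent activating mutation with and without the deletion.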